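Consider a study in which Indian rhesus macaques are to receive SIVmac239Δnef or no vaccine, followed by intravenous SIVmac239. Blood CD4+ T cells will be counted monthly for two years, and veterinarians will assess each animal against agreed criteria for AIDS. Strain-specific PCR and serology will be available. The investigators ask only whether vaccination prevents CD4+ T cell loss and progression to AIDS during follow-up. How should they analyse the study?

The evidence a vaccine study needs depends on the claim it will make. In this model, a claim of sterilising immunity needs more than negative PCR and serology. Four to five months after challenge, lymph node CD8+ T cells recognise challenge-specific Nef even among apparently completely protected animals, probably because an infection was controlled or cleared. Investigators making that claim should test nodes and spleen for Nef traces against matched vaccinated but unchallenged controls.

Here, however, the question concerns disease alone. An animal that keeps its CD4+ T cells and stays well meets the endpoint whether it excluded the challenge virus or contained it. Nef traces would change no animal's outcome, and the ordinary analysis applies.

First, establish each animal's baseline from several pre-challenge counts. Define in advance what will count as sustained CD4+ T cell loss, and fix the clinical criteria and humane endpoints.

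Second, sample both groups on the same schedule, and keep the assessing veterinarians unaware of vaccination status.

Third, compare CD4+ trajectories using a model that allows for repeated measurements, such as a mixed model with group, time and their interaction. Animals euthanised for AIDS stop contributing counts, so a comparison of final survivors alone would flatter the group that fares worse.

Fourth, plot time from challenge to AIDS with Kaplan-Meier curves and compare the groups with a log-rank test. Censor animals that remain free of AIDS at their last assessment. Include every challenged animal, whatever its PCR result.

Finally, give effect sizes with confidence intervals and state the length of follow-up, since the conclusion covers that period.

The investigators should proceed with the planned counts and clinical assessments. If vaccinees retain their cells and remain well while controls progress, they should conclude that vaccination protected against disease over two years.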